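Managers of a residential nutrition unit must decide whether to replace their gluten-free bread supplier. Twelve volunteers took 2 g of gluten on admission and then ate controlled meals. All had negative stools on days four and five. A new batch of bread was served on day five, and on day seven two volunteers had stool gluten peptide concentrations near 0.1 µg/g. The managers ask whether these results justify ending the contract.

Question 1. Do the two positives show that the bread contained gluten?

They do not. Day seven is within the roughly 0.5–3 day window for a small exposure from the bread, but also within the admission dose's window, which lasts at least eight days. Both results should be recorded as indeterminate, with carryover possible.

Question 2. Don't the earlier negatives and the low concentrations point to a fresh trace exposure?

Neither separates the explanations. Someone who has swallowed grams of gluten can pass negative stools for several days and then shed peptides again without eating any more. Those late concentrations overlap with the ones a small new intake produces. Evidence on how often this happens is thin, so two cases in twelve cannot be called excessive.

Question 3. What should decide the contract?

The unit should hold the batch and assay several loaves directly, since the stools neither implicate nor clear it. Useful stool evidence would require comparison with volunteers who had the same admission dose, negative tests and collection times, but none of that bread.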